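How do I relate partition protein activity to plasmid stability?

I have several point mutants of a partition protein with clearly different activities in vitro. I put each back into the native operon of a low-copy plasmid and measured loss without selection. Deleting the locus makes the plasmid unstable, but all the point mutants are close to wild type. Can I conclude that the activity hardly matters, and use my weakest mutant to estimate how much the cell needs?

No. Expressing partition genes next to their centromere can hide large defects, and a constitutive promoter is unlikely to expose them. Test the alleles in trans too.

Make a centromere-only test plasmid with no killing system, and supply each entire operon from a compatible low-copy vector. Adjust expression until wild type gives full stability, even if that takes more protein than normal. Empty vector gives your loss ceiling.

Select only for the supply vector and track the fraction F retaining the test plasmid, sampling unstable strains early. Over n generations, L = 1 − (Fₙ/F₀)^(1/n). Plot L(mutant)/L(wild type) against wild-type activity divided by mutant activity. Rule out changes in protein level, copy number, DNA binding, partner binding and self-association.

In mini-F, small effects can become hundreds of fold. The evidence is narrow and the cause unsettled, so compare and report both layouts in your system. Your existing data show natural tolerance, while the new data give a sensitized ranking. Neither establishes the minimum activity a cell needs.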